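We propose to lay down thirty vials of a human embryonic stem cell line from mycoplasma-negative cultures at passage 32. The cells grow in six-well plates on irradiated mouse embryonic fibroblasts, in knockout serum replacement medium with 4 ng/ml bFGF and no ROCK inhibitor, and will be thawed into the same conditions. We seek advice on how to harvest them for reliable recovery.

Review. Contamination is the first concern with any bank, but the applicants are starting from mycoplasma-negative stock.

The harvest is a step usually settled by custom, and custom can mislead when conditions differ from those that gave rise to it. On human mesenchymal feeders without added bFGF, for instance, Accutase single cells give more colonies after thawing than the customary collagenase clumps, and adding bFGF lowers recovery.

This line, however, grows on mouse fibroblasts, the very system for which clump handling was developed. Isolated cells survive badly there without ROCK inhibitor, and bFGF is needed to prevent differentiation.

I recommend the standard method. Lift the colonies with collagenase, break them gently into clumps, and freeze in medium containing 10% DMSO at about 1°C per minute. Thaw quickly onto fresh mouse feeders, with the usual 4 ng/ml bFGF throughout.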